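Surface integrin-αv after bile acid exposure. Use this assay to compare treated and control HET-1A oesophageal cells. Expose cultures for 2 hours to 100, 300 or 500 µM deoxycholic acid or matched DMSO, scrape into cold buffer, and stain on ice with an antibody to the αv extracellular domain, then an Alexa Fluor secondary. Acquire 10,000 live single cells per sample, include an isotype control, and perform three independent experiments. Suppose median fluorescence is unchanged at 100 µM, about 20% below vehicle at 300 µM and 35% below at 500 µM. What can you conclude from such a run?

During the two-hour exposure, a cell continually internalizes and recycles its integrins, and deoxycholic acid can shift that balance. Once the bile acid is removed, recycling could restore surface αv within tens of minutes in a warm suspension. Here the cell goes directly into cold buffer and stays on ice, which largely stops trafficking and antibody-induced uptake. Scraping also avoids protease cleavage, so the stained surface should closely represent the end of treatment.

At the higher doses, some cells may become injured or round up and detach. Those with broken membranes, whether from treatment or scraping, are excluded by the live gate. Floating cells would be missed if the medium were discarded, but to create the decrease, that loss would have to remove a large share of the cells richest in αv. Poorly attached cells are more likely to have less, so their loss would tend to understate the effect. A small early apoptotic population would also be unlikely to move the median by 35%.

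The run supports a dose-dependent reduction in antibody-accessible surface αv on the live HET-1A cells recovered, with no detectable change at 100 µM and decreases of about 20% at 300 µM and 35% at 500 µM, given a low isotype signal. It does not establish whether the protein was internalized, shed or degraded, or whether total αv or adhesion changed.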